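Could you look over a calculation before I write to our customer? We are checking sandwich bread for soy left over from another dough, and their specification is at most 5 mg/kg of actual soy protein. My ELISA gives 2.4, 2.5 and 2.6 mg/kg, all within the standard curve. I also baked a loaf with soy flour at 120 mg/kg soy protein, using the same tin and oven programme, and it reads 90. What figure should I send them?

Most people would divide 2.5 by the control's 75% recovery and send 3.3 mg/kg. That assumes the assay recovers the same fraction at trace levels. In baked food it may recover only about half as large a fraction, and neither tight triplicates nor unbaked kit standards would reveal this. The evidence is narrow and concerns egg, so test it for soy.

Your bread fails if recovery is below 2.5/5, or 50%. That is plausible, so hold it and do the following.

1. Using diluted soy flour premix, bake loaves at about 2.5, 5, 10 and 25 mg/kg, plus a blank. Divide added soy protein by finished loaf mass to assign each value.
2. Assay several extracts of each beside your sample.
3. Plot mean reading against true content, and read your sample off the straight line joining its two neighbouring points. Stay within the reference range.
4. Verify the curve with a separately prepared 5 mg/kg loaf.

Send the interpolated figure, and claim compliance only if your reading sits below that last loaf's by more than the measurement uncertainty.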